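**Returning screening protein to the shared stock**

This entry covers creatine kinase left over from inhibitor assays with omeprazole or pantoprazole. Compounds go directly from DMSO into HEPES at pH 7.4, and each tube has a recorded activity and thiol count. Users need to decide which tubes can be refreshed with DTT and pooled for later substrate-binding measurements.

These drugs were never acidified, so the usual reducible disulfide cannot be assumed. Cysteine may instead bond to benzimidazole carbon 2, a proposed linkage that DTT cannot break.

1. Keep tubes separate, because DTT may halt inactivation while leaving protein modified.
2. Give a sample 5 mM DTT for 15 minutes to cleave accessible disulfides.
3. Centrifuge, desalt and remeasure protein, since precipitate and DTT distort thiol counts.
4. Pool only if activity and thiols return to untreated levels. Few proteins have been examined, so recovery needs checking directly.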